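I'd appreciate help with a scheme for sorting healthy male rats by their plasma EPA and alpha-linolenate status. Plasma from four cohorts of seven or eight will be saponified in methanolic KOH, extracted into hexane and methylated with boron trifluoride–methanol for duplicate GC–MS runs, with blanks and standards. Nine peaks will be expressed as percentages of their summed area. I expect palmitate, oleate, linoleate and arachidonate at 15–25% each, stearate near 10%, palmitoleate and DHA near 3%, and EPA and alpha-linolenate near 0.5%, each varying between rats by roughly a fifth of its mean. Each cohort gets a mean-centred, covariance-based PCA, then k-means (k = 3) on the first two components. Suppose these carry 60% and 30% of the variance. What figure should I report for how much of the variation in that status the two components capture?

Let's put the variances on the board, since covariance PCA works on absolute spread. The four large peaks have standard deviations near 4 percentage points, giving variances of roughly 16 each. Stearate adds 4, palmitoleate and DHA 0.36 each, and EPA and alpha-linolenate 0.01 each. Our two targets therefore supply about 0.02 out of 69, or 0.03%. Mean-centring doesn't cancel that difference in scale, and all their variation could fit in the discarded 10% hundreds of times over.

Could we capture them indirectly? We could if they track the major acids, and the shared denominator may create some correlation. But a rat can then differ in EPA percentage simply because it has more oleate, and nothing here establishes tight tracking. With seven or eight rats, even an unrelated variable would have roughly 30% of its variance fitted by two components.

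So we can report 90% only for the overall nine-peak variance. The figure for EPA and alpha-linolenate can't be derived from it, and our clusters will mainly reflect the abundant acids. To get that figure, we regress each target on the two component scores and report its R². To sort the rats, we should use standardised EPA and alpha-linolenate directly, ideally as concentrations against an internal standard.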